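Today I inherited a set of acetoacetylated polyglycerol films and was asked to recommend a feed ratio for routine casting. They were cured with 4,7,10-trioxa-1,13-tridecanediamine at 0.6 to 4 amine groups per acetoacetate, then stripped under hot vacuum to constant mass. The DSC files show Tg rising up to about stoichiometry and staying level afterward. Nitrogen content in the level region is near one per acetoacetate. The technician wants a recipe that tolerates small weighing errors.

Could extra diamine cost me crosslinks? That happens with 1,3-diaminopropane, whose free end apparently closes onto its own enamine, forming a six-membered aminal that survives stripping and lowers Tg despite normal nitrogen content. My diamine has thirteen atoms between its nitrogens, so the corresponding ring would have sixteen members and is unfavorable. The ordinary reading holds: stripping lets transamination convert pendant amines into bridges, and the plateau is real. I will report the plateau Tg and specify about 1.2 amines per acetoacetate with the existing stripping step, leaving room for weighing errors.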